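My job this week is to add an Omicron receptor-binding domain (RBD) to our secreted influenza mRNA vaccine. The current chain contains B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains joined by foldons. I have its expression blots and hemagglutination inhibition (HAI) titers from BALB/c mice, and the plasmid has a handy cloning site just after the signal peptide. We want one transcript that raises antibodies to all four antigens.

Most people would drop the RBD into that site, add a foldon and a generous linker, and expect the domains to behave independently. But B HA would then sit behind another antigen, which can lower B titers despite foldons on both sides and long spacers. H3 can suffer too, even though its neighbors stay the same. B may need a free N-terminus to fold properly, although that explanation is untested.

Order matters most, so my plan starts there.

1. I will build signal peptide, B, H3, H1, then RBD. I have no reason to expect weaker RBD-binding antibodies from the last position.
2. I will keep whole HA ectodomains and put a foldon flanked by glycine-rich linkers at each junction. Three foldons in one chain are workable.
3. I will use a long linker, 37 residues, after each foldon. This is only a default, since any advantage over a short one is uncertain. I also see no need to switch to a membrane anchor.
4. I will transfect cells and blot the medium to confirm full-length secretion.
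5. I will immunize mice with the candidate and the unmodified fusion in parallel, then measure RBD-binding IgG and HAI against all three strains. Testing only H1, beside the new junction, could miss losses elsewhere.
6. For each strain, I will calculate d as the candidate's mean log2 titer minus the control's. The geometric mean titer ratio is 2^d, and I will transform the confidence limits of d in the same way.

The ordering rule rests on limited mouse work with one B/Victoria strain, so I cannot promise a particular fold change or predict human responses. If our fusion still costs potency, I will put RBD on a second mRNA, co-formulate it with the HA fusion at equal mass, and check the titers again.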